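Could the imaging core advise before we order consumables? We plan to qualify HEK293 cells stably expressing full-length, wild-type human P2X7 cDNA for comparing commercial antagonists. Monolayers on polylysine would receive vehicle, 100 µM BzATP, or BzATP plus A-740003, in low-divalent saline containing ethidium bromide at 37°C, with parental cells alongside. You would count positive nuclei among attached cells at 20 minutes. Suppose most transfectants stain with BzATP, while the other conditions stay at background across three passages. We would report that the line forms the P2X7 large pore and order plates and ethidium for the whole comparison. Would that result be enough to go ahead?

The main concern is what activated cells do during the twenty minutes. Sustained P2X7 stimulation makes HEK293 cells bleb, round up and sometimes detach, and low-divalent saline weakens adhesion further. Counting only attached cells could therefore miss the strongest responders. However, that loss would tend to lower the positive fraction, and the proposed result has most of the remaining cells staining on polylysine. Detachment is unlikely to have created that result.

Ethidium also enters dead cells, so nonspecific injury needs considering. Damage from the saline, dye or handling would show in vehicle wells, while receptor-independent BzATP toxicity would show in parental cells. Both stay at background, and protection by A-740003 ties uptake to P2X7. Some late staining could follow receptor-driven damage, but HEK293 cells lack a working inflammasome pathway for rapid pyroptosis, making pore permeation much the likelier explanation at this time point.

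The cells can also release ATP onto their neighbours, particularly in dense monolayers. Quiet vehicle wells indicate that spontaneous release is too small to matter here, and any amplification after BzATP would still act through the receptor under study. Agreement across three passages argues against rapid loss of expression.

Finally, scoring nuclei as positive or negative can saturate, so antagonist potencies will be specific to this agonist concentration and exposure time. That is normal for a comparison under shared conditions, and the A-740003 wells already demonstrate a wide window for detecting inhibition.

The result would very likely be sufficient. It supports reporting that the line forms the P2X7 large pore in the usual sense of dye uptake, and the plates and ethidium can be ordered as planned.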